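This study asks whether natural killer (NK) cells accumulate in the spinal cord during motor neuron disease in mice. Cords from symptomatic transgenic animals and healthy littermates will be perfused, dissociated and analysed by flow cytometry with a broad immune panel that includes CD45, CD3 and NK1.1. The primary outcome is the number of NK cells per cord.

NK1.1-positive events come from any cell displaying the antigen, and disease can change which cells do. In symptomatic SOD1-G93A cord, these can include microglia and CD45-high F4/80+ myeloid cells. Raised microglial Klrb1c, which encodes NK1.1, points to true expression that isotype controls cannot expose. An enlarged CD45+CD3−NK1.1+ gate therefore demonstrates neither NK nor innate lymphoid accumulation.

The analysis will proceed in this order:

1. Live singlets will be divided into microglia (CD45-intermediate CX3CR1+), macrophages (CD45-high CX3CR1+) and candidate lymphocytes (CD45-high CX3CR1−). F4/80+ candidates will be reassigned as myeloid, but CD11b alone will not exclude a cell.
2. NK1.1 will be scored against each compartment's own background. Compartment count multiplied by positive fraction gives its NK1.1+ count.
3. Only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells will enter the primary outcome, with CD49a distinguishing type 1 innate lymphoid cells.

Because findings vary between laboratories and rest on one model, we will verify myeloid expression by measuring Klrb1c in sorted cells. Any NK increase will need confirmation by NKp46 staining in sections.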